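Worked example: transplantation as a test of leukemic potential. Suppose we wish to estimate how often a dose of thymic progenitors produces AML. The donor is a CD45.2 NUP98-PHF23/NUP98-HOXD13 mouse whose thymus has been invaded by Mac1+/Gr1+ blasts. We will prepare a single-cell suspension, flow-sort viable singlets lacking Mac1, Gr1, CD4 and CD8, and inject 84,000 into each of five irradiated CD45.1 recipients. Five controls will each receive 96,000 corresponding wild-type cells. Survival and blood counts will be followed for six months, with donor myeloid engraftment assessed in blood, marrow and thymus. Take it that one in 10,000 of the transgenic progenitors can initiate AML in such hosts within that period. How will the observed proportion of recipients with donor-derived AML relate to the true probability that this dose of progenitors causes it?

Each recipient receives, on average, 84,000/10,000 = 8.4 leukemia-initiating progenitors. By the Poisson distribution, the chance of receiving none is e^−8.4, or about 0.0002, so the true probability of AML is about 99.98%.

Could blasts that slip through the sort inflate the observed proportion? They can transmit leukemia, but they would add a case only in a mouse that the progenitors would otherwise have spared, roughly one in 4,400. Contamination would matter if progenitors rarely or never initiated disease, but at the stated frequency this dose is already saturating. The wild-type controls should remain free of AML.

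We therefore expect donor-derived AML in all five test recipients, an observed 100% that essentially equals the true probability.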